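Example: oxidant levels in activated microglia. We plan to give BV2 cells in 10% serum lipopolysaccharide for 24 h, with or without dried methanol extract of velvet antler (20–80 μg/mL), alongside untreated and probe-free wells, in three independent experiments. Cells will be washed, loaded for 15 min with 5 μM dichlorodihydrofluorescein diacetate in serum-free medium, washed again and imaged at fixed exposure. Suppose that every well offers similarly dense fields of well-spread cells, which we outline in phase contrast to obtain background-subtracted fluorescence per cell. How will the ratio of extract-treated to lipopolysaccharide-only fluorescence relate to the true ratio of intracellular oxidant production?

Let's follow the probe. It enters as the diacetate, is trapped by esterases, and fluoresces once oxidised. Serum could cleave it outside, and extract could quench it or react with it in the medium, but we wash both away before loading. Probe-free wells reveal autofluorescence. Detached cells would take their signal with them, but similarly dense, well-spread fields make a large selective loss unlikely.

Next, the probe captures only a fraction of the oxidants, competing with cellular antioxidants and relying partly on peroxidases and iron. Some product then leaks out. Shared losses cancel in our ratio, so the extract would have to change loading, capture or retention by tens of percent to mimic a sizeable effect. We have no particular evidence of that, although retained scavengers would lower fluorescence without lowering production.

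Finally, illumination and spontaneous oxidation add signal that probe-free wells cannot subtract. If that supplied a fifth of the lipopolysaccharide signal, a true ratio of 0.5 would read as 0.6. Focusing in phase contrast and matching imaging times keeps this modest.

We should therefore expect the ratio to follow the true change in direction and rough size, probably somewhat compressed towards one. We should report it as relative probe oxidation, since it is not a calibrated production rate.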